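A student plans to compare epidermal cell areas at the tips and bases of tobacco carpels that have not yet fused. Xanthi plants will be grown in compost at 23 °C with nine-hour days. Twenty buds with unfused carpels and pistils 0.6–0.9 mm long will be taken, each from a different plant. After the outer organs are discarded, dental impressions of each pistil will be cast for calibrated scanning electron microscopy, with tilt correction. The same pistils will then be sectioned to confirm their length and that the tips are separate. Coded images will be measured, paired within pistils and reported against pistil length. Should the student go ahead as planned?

If the tip cells come out smaller than the basal cells, the first alternative to consider is geometry. A carpel tip curves away from the detector, and foreshortening would make its cells look small. Calibrated imaging with tilt correction addresses that directly. Uneven shrinkage could produce the same pattern if delicate tips were dried for microscopy, but these measurements come from casts of fresh surfaces. Sectioning happens afterwards, so it cannot alter the recorded cell outlines.

Could the difference come from the sampling or the measurer? Each tip is compared with its own base, which removes differences in vigour or bud age between plants from the comparison. Twenty separate plants give real replication, and coding the images limits the influence of expectation. A cast might make closely touching tips hard to distinguish from fused ones, but the sections of those same pistils will settle that.

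If instead the two regions look alike, I would wonder whether pooling stages had hidden a gradient that appears as the pistil grows. The length window is narrow, though, and reporting against length would reveal a marked trend within it. Poor impressions could also obscure a difference, but dental impression material resolves cell boundaries on organs this small, and a failed cast would show itself as unreadable outlines. Removing the outer organs exposes the outer carpel surface at both ends, so the comparison does not depend on getting material into the cleft. Taking an impression is also gentle enough that the pistil should remain fit for a check of length and separation.

That leaves the possibility of having no buds to collect. Nine-hour days would be a concern for a plant that needs long days, but Xanthi is an essentially day-neutral tobacco, and 23 °C in compost is a reasonable condition for it. The shorter light period may slow growth without preventing flowering, and staging by pistil size and fusion makes the calendar age unimportant.

The plausible ways of being misled are already covered, so the student should go ahead as planned.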